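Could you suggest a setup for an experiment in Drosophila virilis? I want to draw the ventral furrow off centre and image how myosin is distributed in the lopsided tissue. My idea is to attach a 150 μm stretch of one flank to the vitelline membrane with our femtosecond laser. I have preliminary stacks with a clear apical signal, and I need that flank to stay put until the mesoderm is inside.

The natural approach is to shoot into that apical signal, but a focus only 2–5 μm below the surface gives a hold that later detaches, freeing your flank. Aim instead exactly where the epithelium touches the vitelline membrane, and keep refocusing along the curve so that the whole stretch is bonded there. In melanogaster, this lasts through invagination. That is practical experience, so recalibrate for virilis. Both depths look secure early on, so follow every embryo to the end with a kymograph across the row, and read renewed ventral motion as detachment.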